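It is easy to read equal attractant inside and outside a collagen droplet as meaning zero directed migration. Yet immune cells in this control can still creep outward, possibly because collagen binds attractant and leaves a gradient. As with any baseline containing part of the response, subtracting it can understate the effect.

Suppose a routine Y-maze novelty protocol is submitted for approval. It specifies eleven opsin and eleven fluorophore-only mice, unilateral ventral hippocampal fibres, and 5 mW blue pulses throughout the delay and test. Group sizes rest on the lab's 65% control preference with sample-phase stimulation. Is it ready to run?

This plan also assumes that a treated control contributes nothing, although any effect it has is lost from the comparison. Illuminated controls correspond to the uniform droplet, and falling preference to the drift. A real retrieval deficit could therefore be missed.

Delay-plus-test light can leave opsin-free mice at 50%, probably through visual distraction, even when sample-phase light does no harm. No reanalysis can recover a deficit from that floor, so complete these steps before approval.

1. Cover the implant and connector, and habituate mice to flashes, treating both precautions as unproven.
2. Pilot separate tethered, opsin-free groups without light and under each schedule.
3. Redesign unless the intended schedule leaves preference clearly above chance.
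4. Recalculate mice per group for complete abolition as 16 × SD²/(control mean − 50)², using that schedule's values.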